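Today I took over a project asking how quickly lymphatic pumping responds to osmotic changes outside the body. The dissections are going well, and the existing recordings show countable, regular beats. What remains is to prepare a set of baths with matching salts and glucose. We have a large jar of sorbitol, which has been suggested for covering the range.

That jar would give me two variables, since sorbitol alone takes roughly 20 to 50 percent off rat diaphragm lymphatic frequency, depending on dose. I'll vary mannitol. Beforehand, I'll test our glucose against about 5 mM and lower it if it slows beating. Tissue will equilibrate at that safe level without mannitol, whose clock starts on contact. Baseline plus challenge gets about 20 minutes. That figure applies to rat diaphragm in 16.5 mM glucose, so I'll verify mine by running mannitol beside non-suppressive glucose-only baths of identical osmolarity.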